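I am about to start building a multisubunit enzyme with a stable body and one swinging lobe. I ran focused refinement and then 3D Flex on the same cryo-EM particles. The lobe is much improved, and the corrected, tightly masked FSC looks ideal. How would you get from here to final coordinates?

Most people would refine straight into the better-looking map. However, its halves share a deformation model, and masking can conceal the resulting correlated background noise, even after correction.

Plot both jobs' unmasked FSCs to Nyquist first. If only the flexible curve lingers above zero or rebounds at high frequency, distrust detail from there onward. Reserve that map for docking the lobe, filtered to its local resolution and comfortably coarser than that point. Finish by refining all coordinates against the focused map with reference restraints. If the curve stays near zero after falling, your improved map is reasonable throughout.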